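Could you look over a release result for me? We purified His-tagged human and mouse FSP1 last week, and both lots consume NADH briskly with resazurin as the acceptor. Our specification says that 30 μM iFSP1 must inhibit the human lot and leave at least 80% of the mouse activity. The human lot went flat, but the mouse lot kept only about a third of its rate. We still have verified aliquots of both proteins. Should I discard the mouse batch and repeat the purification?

Discarding it would probably waste good protein. iFSP1 is human-specific in cells, but it inhibits purified mouse FSP1 in this assay, with an IC50 near 13 μM against roughly 0.3 μM for human. At 30 μM, genuine mouse enzyme should keep only about 30% of its activity, so your specification needs changing.

Titrate both verified aliquots from 0.01 to 100 μM, solubility permitting, at your release concentrations of NADH and resazurin. Subtract blanks, divide by the solvent rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.

Then retest the new lots at √(human IC50 × mouse IC50), probably near 2 μM. Expect about 15% remaining for human and 85% for mouse. This well should decide species, since 30 μM provides only weak evidence.

Those estimates rest on one laboratory's work, so set your limits from independent runs with both references on the plate, checking that their ranges do not overlap. If your batch falls between them, measure its intact mass.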